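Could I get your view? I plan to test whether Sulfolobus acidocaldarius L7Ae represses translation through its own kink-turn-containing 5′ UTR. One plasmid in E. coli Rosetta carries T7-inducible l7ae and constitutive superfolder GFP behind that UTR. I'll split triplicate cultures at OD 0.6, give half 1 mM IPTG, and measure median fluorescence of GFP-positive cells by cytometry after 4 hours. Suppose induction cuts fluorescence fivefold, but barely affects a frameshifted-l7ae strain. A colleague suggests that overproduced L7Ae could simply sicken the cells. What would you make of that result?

Let's start with what the frameshift controls for. We keep IPTG and T7 transcription but remove the protein, so we lose both specific repression and any L7Ae toxicity. Either explanation predicts an unaffected frameshift strain.

Now we compare amounts. T7 induction can give roughly 100,000 proteins per cell or more, against perhaps hundreds of reporter transcripts and tens of thousands of ribosomes. The intended site saturates early, leaving ample L7Ae to bind host RNAs, including kink-turns in rRNA. A general disturbance of translation is therefore credible.

Could it give fivefold? Superfolder GFP is stable, so a true fivefold fall needs at least 2.3 doublings, taking us from OD 0.6 to about 3. Arrested cells would keep their GFP. But we are comparing endpoints, and uninduced cells may brighten severalfold as growth slows while sick cells stall. Gating on GFP-positive cells doesn't remove that difference.

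We could conclude that L7Ae protein lowers reporter output, but not yet that it acts through the kink-turn. We need the same induction with a kink-turn-disrupted UTR and an unrelated UTR, recording growth and ungated fluorescence from time zero, ideally at lower IPTG too. Only the extra repression of the intact UTR counts as specific, and reporter mRNA levels would help establish whether it is translational.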